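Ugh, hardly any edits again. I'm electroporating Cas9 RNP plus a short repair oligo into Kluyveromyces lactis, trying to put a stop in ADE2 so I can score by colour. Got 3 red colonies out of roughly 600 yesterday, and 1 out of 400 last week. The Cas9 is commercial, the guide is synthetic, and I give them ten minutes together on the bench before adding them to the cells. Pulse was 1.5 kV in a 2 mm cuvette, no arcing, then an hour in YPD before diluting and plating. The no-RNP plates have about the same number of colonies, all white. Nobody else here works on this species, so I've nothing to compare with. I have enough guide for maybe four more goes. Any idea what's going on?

My best bet is that few cells take up the RNP, and without selection you're plating all the rest too. Around 0.4% is plausible for that setup, and the reds suggest that the guide works. Weak RNP assembly comes next. K. lactis also favours end joining, so sequence your reds first. Indels would mean that repair needs attention as well, while the intended stop points back to delivery.

Before using another full dose, test a little RNP on an ADE2 PCR product for an hour at 37°C. If most stays uncut, try fresh Cas9 and a slight molar excess of guide, then a different guide. Ten minutes of assembly is normally fine.

For the next go, add 100 to 500 ng of a marker plasmid that replicates in K. lactis, such as a panARS vector with G418 resistance, because selecting for it enriches for cells that took something up. Standard S. cerevisiae 2-micron vectors won't do. Optimise the pulse with plasmid alone, trying 1.0, 1.5 and 2.0 kV, which costs no guide. Use log-phase cells treated with 100 mM lithium acetate and 10 mM DTT for 30 minutes, then washed thoroughly in cold 1 M sorbitol.

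At the best setting, try roughly 50 to 100 pmol of RNP and 200 to 500 pmol of oligo per 50 µL of cells. The oligo should have about 40 bases of homology each side, put the stop within about 10 bases of the cut and destroy the PAM or seed to prevent recutting. Recover for three hours in YPD with sorbitol, then plate with and without selection. Keep adenine low and give the grown plates a few days in the fridge to deepen the colour. Do that with yesterday's plates too, as you may have missed pink or sectored colonies.

If you get plenty of reds but mostly indels, switch to a donor with 500 bp arms or a ku80 strain.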